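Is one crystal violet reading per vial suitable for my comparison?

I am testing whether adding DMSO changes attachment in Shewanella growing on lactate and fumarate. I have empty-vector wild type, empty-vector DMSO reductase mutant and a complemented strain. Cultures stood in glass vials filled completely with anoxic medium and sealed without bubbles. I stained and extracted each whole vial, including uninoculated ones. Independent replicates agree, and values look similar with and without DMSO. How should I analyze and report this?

Yes, one reading per vial suits this experiment.

Pooling the stain causes trouble in cultures standing under air. They can form a thick ring at the liquid surface, and an empty vector can make it thicker still. That ring may swamp a response confined to the oxygen-poor bottom, so you would score the two locations before extraction and run strains without plasmid. Your vials were full, anoxic and sealed. They had no air–liquid interface at which such a ring could form, so there is nothing of that kind to separate.

Subtract the uninoculated-vial value from each reading. For each independent culture, divide the corrected value with DMSO by its partner without DMSO. Average the log ratios for each strain, calculate confidence intervals, and convert back to fold changes. To assess the gene's role, compare those log ratios between strains.

If the intervals sit closely around one, report that DMSO produced no detectable change in attached biomass under these conditions. Include the intervals so readers can see how large an effect remains possible.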